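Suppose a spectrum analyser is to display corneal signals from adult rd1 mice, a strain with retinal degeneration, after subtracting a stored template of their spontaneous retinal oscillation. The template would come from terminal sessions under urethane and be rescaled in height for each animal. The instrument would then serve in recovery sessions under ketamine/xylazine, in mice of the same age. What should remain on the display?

Measured power is background plus oscillation, B(f) + O(f). Subtracting a scaled template leaves B(f) + O(f) − kT(f), so cancellation requires T to share O's centre and width.

In adult rd1 corneal recordings, urethane puts T near 7-8 Hz, about 1 Hz wide. Ketamine/xylazine puts O at roughly 10-15 Hz, 5 Hz wide. Changing k alters neither property, so the oscillation survives beside a false dip.

Whichever better resembles waking activity, a question still open, the shapes must match. Build T from averaged spectra of age-matched mice recorded in darkness under ketamine/xylazine.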